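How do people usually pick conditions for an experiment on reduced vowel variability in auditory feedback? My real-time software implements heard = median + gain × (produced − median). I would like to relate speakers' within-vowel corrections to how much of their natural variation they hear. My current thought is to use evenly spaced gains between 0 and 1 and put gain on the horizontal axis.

Put the measured fraction of deviation on that axis, and use it to pick the gains. Natural deviations are small enough that the shifter's own estimation and filtering errors can dominate at low settings. Your range might end near one half instead of zero. Little is known across systems or at intermediate gains, so begin by piloting 0 to find your limit.

Capture what enters the microphone and what leaves for the headphones, then track both with separate offline software. Use matched windows at 5–30% and 40–60% of the vowel. For each formant, calculate c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. A trial's distance is sqrt(c1² + c2²), and each speaker's fraction is mean heard distance divided by mean produced distance.

Verify that gain 1 returns about 1, and rule out faulty tracks and constant offsets. Then add gains that yield distinct fractions. If correction persists at your lowest setting, speakers may still be responding to the deviation that gets through.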